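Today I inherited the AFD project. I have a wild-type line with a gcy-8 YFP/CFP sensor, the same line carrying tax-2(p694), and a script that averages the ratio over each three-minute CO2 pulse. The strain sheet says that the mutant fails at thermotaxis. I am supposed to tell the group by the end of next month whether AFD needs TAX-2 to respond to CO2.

What does p694 actually remove? It takes out promoter sequence, so I cannot assume that AFD has lost all TAX-2, however badly the worms navigate. My first job is to cross this sensor into the null, ot25, and confirm both alleles by sequencing.

I must resist picking the brightest offspring. Losing tax-2 turns down gcy-8, so the faint ones may be my homozygotes. They will need longer exposures and their own wild-type controls.

The script also needs changing, because the early dip can cancel the late rise. I will compute (Rf − R0)/R0 three times. The dip compares 10–30 s after onset with 30–10 s before it. The rise compares the pulse's last 30 s with the 30 s preceding onset. The spike compares 8–16 s after removal with 16–8 s before it.

I expect an exaggerated rise in p694, none in ot25, and some remaining response in both. I will check that noise could not hide a normal rise, and I will leave the cause of any disagreement open pending cell-specific rescue.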